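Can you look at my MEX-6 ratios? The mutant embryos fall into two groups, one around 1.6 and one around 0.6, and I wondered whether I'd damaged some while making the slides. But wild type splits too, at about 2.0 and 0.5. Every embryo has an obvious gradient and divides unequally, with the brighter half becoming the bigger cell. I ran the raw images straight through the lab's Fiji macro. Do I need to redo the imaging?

No, your images are almost certainly fine. The two groups are reciprocals: 1/2.0 is 0.5, and 1/1.6 is about 0.6. That is what you would get if the macro divides one side of the image by the other, say left by right, while the embryos lie facing either way. Damage would tend to flatten the gradient toward 1, and your brighter half becomes the larger cell, just as anterior MEX-6 should.

To confirm, flip one low-ratio embryo end for end and rerun it. A wild type at 0.5 should come back near 2.0. Then correct the set:

- Identify each embryo's anterior as the end that becomes the larger AB cell. This is safer than using brightness, which would bias any future embryos with weak gradients.
- Rotate copies of the images so the long axis is horizontal with anterior on the left, and rerun the macro. If it already finds the long axis, just take the reciprocal for the reversed embryos.
- Check that it subtracts background, since leaving that in pulls ratios toward 1.

You should end up with wild type near 2.0 and the mutant near 1.6. That suggests a shallower gradient in the mutant, which you can now test using one corrected value per embryo.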